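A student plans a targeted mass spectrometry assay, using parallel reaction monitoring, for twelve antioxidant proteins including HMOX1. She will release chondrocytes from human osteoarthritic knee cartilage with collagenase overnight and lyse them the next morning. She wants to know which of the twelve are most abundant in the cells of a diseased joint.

**1. What would her assay actually measure?**

It would measure joint biology plus a response to isolation. Living chondrocytes change expression during digestion, finishing with roughly a hundredfold more HMOX1 than cells fixed beforehand.

**2. What should she change?**

She should fix the cartilage in 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and then digest. The cells still come free and suit mass spectrometry.

**3. Can she then report native abundances?**

No. Fixed cells might lose protein during digestion, though this is untested. She should report approximations and confirm her leading proteins in undigested cartilage.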